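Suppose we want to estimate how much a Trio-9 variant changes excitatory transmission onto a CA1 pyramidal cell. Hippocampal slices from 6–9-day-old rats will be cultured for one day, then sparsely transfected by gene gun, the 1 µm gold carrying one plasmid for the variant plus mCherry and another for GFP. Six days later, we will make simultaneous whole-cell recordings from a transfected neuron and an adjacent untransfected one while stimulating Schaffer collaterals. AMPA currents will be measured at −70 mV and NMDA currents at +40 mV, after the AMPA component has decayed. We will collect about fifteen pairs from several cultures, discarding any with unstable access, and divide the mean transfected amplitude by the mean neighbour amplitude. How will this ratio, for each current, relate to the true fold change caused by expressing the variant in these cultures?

The first thing I would weigh is that only the transfected cell receives a gold particle and makes GFP and mCherry, so any effect of these is credited to the variant. To matter, that effect would have to shift currents by a few tens of percent, comparable to what fifteen pairs can resolve. These markers are soluble proteins with no targeting to synapses, and six days of expression in healthy pyramidal cells generally leaves AMPA and NMDA currents close to those of neighbours. Badly injured cells tend to die or show obvious damage well before recording. I would expect little bias from this.

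I would also consider whether the neighbour is a fair baseline, since a cell that gains synapses might take inputs from those around it. With sparse transfection, however, one altered cell accounts for a tiny share of the contacts made by the surrounding axons, so the neighbour should be essentially unaffected. Both cells also share the slice and stimulus. Individual pairs will differ by chance in the inputs recruited, but dividing the means avoids the inflation that comes from averaging ratios with occasionally small denominators.

Each ratio should therefore approximate the true fold change in its current, with sampling scatter (roughly 20%, depending on your pairs) but no substantial systematic bias. Recording at −70 mV, and late at +40 mV, separates the two components adequately. You can run this as planned and report the ratios as the effect of expressing the variant on top of endogenous Trio.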